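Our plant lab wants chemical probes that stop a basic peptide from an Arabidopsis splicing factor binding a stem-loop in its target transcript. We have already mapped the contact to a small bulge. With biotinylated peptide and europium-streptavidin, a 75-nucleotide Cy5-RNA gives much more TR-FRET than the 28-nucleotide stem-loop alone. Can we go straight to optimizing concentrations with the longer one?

First find out whether the extra light depends on the bulge. Longer RNA and streptavidin detection can each add signal that site-specific inhibitors cannot remove. This happens with Tat-TAR, though your pair may differ. At both lengths, check that deleting the bulge or replacing the peptide's key basic residues brings the 665/615 nm ratio toward no-peptide background. Excess unlabeled wild-type partners should also lower it, while unlabeled mutants should not. If these checks fail, repeat them with FLAG-tagged peptide, europium anti-FLAG and the short RNA. Optimize whichever passes, even if it is dimmer.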